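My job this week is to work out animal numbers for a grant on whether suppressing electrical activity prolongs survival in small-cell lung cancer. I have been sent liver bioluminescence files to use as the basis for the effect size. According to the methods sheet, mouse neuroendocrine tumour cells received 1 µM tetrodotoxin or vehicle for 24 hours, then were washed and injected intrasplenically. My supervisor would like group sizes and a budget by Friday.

I cannot size a suppression study from these files, because suppression ended at the wash. Cells released from a day's block can rebound and produce more tumour, so even the sign of my estimate could be wrong. Prompt injection would just move the rebound into the mouse, and no resting interval is known to be sufficient.

I will budget first for a pilot with inhibition maintained in the animal. Systemic tetrodotoxin is too toxic, so we should express the chloride channel PSAM4-GlyR with luciferase and give uPSEM817 at 0.3 mg/kg intraperitoneally, five days a week. Starting on day three tests outgrowth. I need four groups: cells with and without the channel, each given ligand or vehicle.

Beforehand, we must verify that the ligand silences our line, then withdraw it and follow phospho-CREB and calcium activity. Any overshoot means shortening the dosing gaps.

Support for this regimen is thin, so our own pilot must supply the survival effect for the power calculation. Friday's budget will mark the main study's numbers as provisional.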